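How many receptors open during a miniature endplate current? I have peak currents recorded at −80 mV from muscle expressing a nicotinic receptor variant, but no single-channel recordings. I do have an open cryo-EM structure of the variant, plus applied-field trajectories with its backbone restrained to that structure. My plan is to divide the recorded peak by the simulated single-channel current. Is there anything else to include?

Recompute the single-channel current from relaxed snapshots before dividing. Your restraints may be holding the extracellular side openings too narrow, even though the pore is open. If that makes inward current severalfold too small, your receptor count becomes severalfold too large.

Release the backbone gradually, then run about four 1 µs simulations without voltage, keeping the agonist in place with weak distance restraints. Short runs can miss the change, which may take over half a microsecond. When domain RMSDs, hydration and opening sizes have steadied, choose at least two typical frames with open, wet pores, before calculating any currents. Restrain each backbone to its chosen frame at 5 kcal/mol/Å² and repeat your voltage series.

Fit the inward conductance g separately, then use N = I_peak/[g(V − E_rev)], with V = −80 mV and E_rev the reversal potential under your recording conditions.

Report the spread across frames and treat N as approximate. The correction is imperfect and has not been widely tested, so a few single-channel patches would be a valuable check.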